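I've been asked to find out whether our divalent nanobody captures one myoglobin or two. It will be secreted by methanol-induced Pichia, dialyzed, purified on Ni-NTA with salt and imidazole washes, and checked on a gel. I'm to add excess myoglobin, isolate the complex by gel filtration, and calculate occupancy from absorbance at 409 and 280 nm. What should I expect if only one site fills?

The calculation gives one partner credit for all the color. That assumes the other arrives colorless, which a protein stain can't establish. Anything stuck tightly to a molecule tends to accompany it through separations, and its signal gets assigned to whatever we believe is there.

My nanobody could bring along Pichia's yellow pigment, which withstands salt and imidazole and absorbs broadly near 400 nm, right under the heme band. I can't count on gel filtration to separate things that are bound together. Since the pigment may add absorbance at 280 nm too, one myoglobin could read as more or less than one, and I might report the wrong occupancy. I can't predict by how much, so I'll scan the nanobody alone.

If it absorbs between 350 and 500 nm, I'll clean it on the nickel column, before any myoglobin is present to confuse the spectrum. That means 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO) in 20 mM Tris, 150 mM NaCl, pH 8.0, followed by 30 of plain buffer and elution in 300 mM imidazole. LDAO strips the pigment from such nanobodies without noticeably reducing recovery, while Triton X-100 is ineffective. I'll compare treated and untreated portions by ELISA, and assemble the complex only once the washed nanobody is both active and free of visible absorbance.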